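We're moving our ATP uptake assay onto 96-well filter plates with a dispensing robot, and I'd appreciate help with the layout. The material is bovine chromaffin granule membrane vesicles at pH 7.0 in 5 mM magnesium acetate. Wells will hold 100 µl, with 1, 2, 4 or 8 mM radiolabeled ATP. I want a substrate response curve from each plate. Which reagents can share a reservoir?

Most people would begin by putting everything except ATP in one reservoir. That fixes chloride, but the chloride optimum in these vesicles increases almost linearly with ATP, so your columns would differ in both substrate and distance from the peak.

Give KCl its own dispensing step. For 1, 2, 4 and 8 mM ATP, interpolation gives roughly 5, 7, 11 and 20 mM chloride. Add potassium gluconate at 15, 13, 9 and 0 mM to even out the added salt. Don't try to cover every well with excess KCl. Uptake almost disappears above about 50 mM, and converting the pH gradient into membrane potential won't bring it back.

The shared reservoir can hold buffer, magnesium and the regenerating system, giving 0.5 mM creatine phosphate and 2 units of creatine kinase per well. Keep out phosphoenolpyruvate, which costs half the uptake at about 20 µM, and sulfate and phosphate, which each do so near 3 mM.

Program each ATP and chloride pair as three sample wells beside three blanks containing 1 µM concanamycin B.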